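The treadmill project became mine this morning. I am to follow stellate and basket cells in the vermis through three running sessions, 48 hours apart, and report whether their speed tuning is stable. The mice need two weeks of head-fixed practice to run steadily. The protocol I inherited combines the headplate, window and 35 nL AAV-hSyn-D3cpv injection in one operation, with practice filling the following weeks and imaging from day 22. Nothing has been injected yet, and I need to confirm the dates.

I should train the mice before injecting them and finish imaging by day 10, using mannitol. Interneurons near this injection are bright enough by days 3–4, but may stay usable only to about day 6, or about day 12 with mannitol. The inherited protocol would spend their entire healthy period on treadmill practice.

First, I need the arithmetic. With injection as day 0, the cautious deadlines are day 5 without mannitol and day 10 with it. My latest start is deadline − (sessions − 1) × spacing, which gives day 1 or day 6. Only the second is possible. I will choose days 5, 7 and 9, keeping a day in hand.

Second, I will split the surgery. Headplates go on around day −21, leaving time for healing, handling, injection habituation and two weeks of running.

Third, on day 0 I will give 15% mannitol at 30 mL/kg intraperitoneally, 15 minutes before the virus. The longer survival applies to windows placed 24 hours afterward, so I cannot assume it holds for our same-day implant. After about three days of recovery, mice that are well get a head-fixation refresher and cell mapping on days 3–4.

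Fourth, since these dates have little evidence behind them, I will run a pilot with our batch, dose and surgery ahead of the main cohort. I will revisit the same cells every two to three days from day 3, watching for beaded basket axons, swollen somata and disappearances. My real deadline will fall two to three days before the first of those.

Finally, I will take stacks at each run and around day 12, and flag any recording made shortly before damage. Otherwise I could report a dying cell as one that changed its tuning. I will also look at untouched fields, where damage would point away from the laser. A reasonable resting ratio and modest brightness will not count as proof of health.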